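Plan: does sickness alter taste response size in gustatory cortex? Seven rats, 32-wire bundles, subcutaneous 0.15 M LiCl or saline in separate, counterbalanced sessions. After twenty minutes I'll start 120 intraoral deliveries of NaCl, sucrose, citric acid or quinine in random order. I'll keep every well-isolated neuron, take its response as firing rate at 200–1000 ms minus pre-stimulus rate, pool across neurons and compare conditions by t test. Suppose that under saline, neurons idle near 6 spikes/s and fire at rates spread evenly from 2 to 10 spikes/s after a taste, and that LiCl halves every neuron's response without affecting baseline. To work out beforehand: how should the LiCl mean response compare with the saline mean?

Subtracting baseline gives a signed response, positive for excitation and negative for inhibition. A pooled mean tracks response size only if one sign dominates, and here neither does. Under saline, rates of 2 to 10 spikes/s against a baseline of 6 give responses spread evenly from −4 to +4, averaging zero. LiCl narrows that to −2 to +2, which also averages zero.

The two means should therefore both be about 0 spikes/s, and the t test should find no difference beyond chance, even though every response has halved. Recording more neurons won't help, because the effect lies in the spread, with the standard deviation falling from about 2.3 to 1.15 spikes/s.

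I'll instead average trials for each neuron and taste, then take the absolute response before pooling. That should give about 2 spikes/s under saline and 1 under LiCl. Noise inflates absolute values, so I'll estimate that floor from baseline-only windows, and compare conditions with a mixed model that accounts for neurons sharing a rat and session.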